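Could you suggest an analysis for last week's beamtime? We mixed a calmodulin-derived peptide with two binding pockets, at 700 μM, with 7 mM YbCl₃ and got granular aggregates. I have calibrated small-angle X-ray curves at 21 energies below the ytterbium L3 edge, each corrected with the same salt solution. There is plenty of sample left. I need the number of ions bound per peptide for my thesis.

The customary fit, a homogeneous peptide–metal sphere, treats all ytterbium in an aggregate as bound. At your salt excess, aggregates may also collect YbCl₃, which the blank cannot remove, so the answer could be ten times too large.

First extract the nonresonant, cross and resonant curves using I = I_S + 2f′I_C + (f′² + f″²)I_R.

Then make the change that matters most: fill lognormally sized spheres with peptide·Ybₓ (phase 1), peptide-free YbCl₃ (phase 2) and water. Each solute gets its own density dᵢ and volume fraction φᵢ. For formula masses Mᵢ and electron counts Zᵢ, use:

nᵢ = φᵢdᵢN_A/Mᵢ

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³)

n_Yb = xn₁ + n₂

Fit the three curves jointly as Δρ²P, Δρ·n_Yb·P and n_Yb²P, where P is the absolutely scaled sphere form factor. Your thesis should quote x, since n_Yb/n₁ includes salt.

The salt phase is an inference, and scattering cannot fix its share uniquely. Profile chi-squared against x within plausible bounds. Finally, pellet and wash your leftovers, measure metal by ICP-OES and peptide by ultraviolet absorbance, and favor that ratio if the profile is flat.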